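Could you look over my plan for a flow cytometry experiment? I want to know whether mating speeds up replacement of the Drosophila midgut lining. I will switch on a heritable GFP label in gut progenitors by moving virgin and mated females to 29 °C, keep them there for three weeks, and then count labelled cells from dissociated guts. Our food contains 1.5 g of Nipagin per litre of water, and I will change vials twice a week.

Add a daily look at the food, recording surface film by group. On one facility's standard preserved food, vials of virgin females repeatedly develop a mucous film. It probably raises gut renewal, and if that happens during your three warm weeks, extra labelled cells in virgins could hide a mating effect. The cytometer cannot tell you why cells were replaced.

If film appears, compare your usual food with 3 g of Nipagin per litre of water in both groups, since that workable recipe has no proven advantage. If every surface stays clean, keep your food.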